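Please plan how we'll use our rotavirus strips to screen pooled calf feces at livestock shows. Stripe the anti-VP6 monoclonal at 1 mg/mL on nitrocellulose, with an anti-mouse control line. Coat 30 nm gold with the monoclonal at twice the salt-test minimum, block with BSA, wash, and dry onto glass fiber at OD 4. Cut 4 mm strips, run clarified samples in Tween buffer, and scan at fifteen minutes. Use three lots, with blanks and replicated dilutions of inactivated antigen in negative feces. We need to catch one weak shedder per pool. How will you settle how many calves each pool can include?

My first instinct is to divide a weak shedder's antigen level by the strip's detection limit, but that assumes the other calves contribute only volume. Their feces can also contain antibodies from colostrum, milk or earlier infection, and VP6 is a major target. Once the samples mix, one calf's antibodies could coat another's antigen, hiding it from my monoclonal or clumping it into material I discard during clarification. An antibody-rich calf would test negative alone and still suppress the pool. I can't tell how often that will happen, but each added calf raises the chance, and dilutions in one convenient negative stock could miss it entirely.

If a calf's antibody can hide VP6, could my own detector do it too? It recognizes exactly the epitope that the test line needs, and it binds throughout migration before the line gets its brief turn. Repeated sites allow a sandwich only while some remain free, and a pooled weak shedder has the most detector per antigen. Twice the minimum loading at OD 4 might therefore cost sensitivity. Too little gold would also weaken the line, and the balance may differ between labs and assays, so I need to look in both directions.

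Before fixing pool size, I'll test loadings from half to three times the minimum against OD 0.5 to 8 at constant volume, using duplicate weak positives in feces and blanks. The stable condition with the strongest line and clean blanks goes into all three lots. I'll then pool natural weak positives with different negative companions, allowing the usual field delay, and adopt the largest size that gives at least 95% detection.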